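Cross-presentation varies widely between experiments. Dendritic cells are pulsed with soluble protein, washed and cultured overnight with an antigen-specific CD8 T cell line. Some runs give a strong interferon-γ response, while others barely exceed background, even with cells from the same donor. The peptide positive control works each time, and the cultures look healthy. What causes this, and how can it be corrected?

The likeliest cause is variation in the dendritic cells' state when they meet antigen. Soluble protein is cross-presented inefficiently, and cells that have matured through handling or endotoxin exposure take up much less. A saturating peptide control hides this because it bypasses uptake and processing.

- Standardise the dendritic cells. Fix the harvest day, density, and serum and cytokine lots, and check that CD83 is low for human cells. Pulse for two to four hours before adding a defined stimulus such as poly(I:C).
- Control the protein. Aggregates and endotoxin both alter cross-presentation, so use single-use aliquots of one low-endotoxin lot and titrate the dose.
- Standardise the T cells. Sensitivity changes after restimulation, so use one frozen batch, rested overnight, and titrate peptide from 1 µM to 1 pM.

To separate these, test old and fresh protein on the same cells, alongside the peptide titration and fluorescent protein uptake at 37°C and 4°C. Poor uptake implicates the dendritic cells, a difference between preparations implicates the antigen, and a shifted peptide curve suggests the T cells. Include dendritic cells fixed before pulsing, since a response there suggests that contaminating peptide produced your strong runs.

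If responses remain marginal, deliver the protein as immune complexes or on beads, which usually improves cross-presentation considerably.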